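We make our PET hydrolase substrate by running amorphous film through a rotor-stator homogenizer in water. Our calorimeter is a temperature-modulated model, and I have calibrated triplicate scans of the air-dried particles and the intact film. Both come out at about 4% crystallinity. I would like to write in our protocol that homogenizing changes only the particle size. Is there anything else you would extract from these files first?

Compare the height of the glass-transition step, ΔCp, in the first-heating reversing heat capacity of both materials. Homogenizing can make mobile amorphous PET rigid and less digestible without raising crystallinity, and only mobile material contributes to this step.

Extrapolate both baselines to the transition midpoint and measure their separation. Divide by 0.405 J/(g·K) to obtain the mobile fraction. Subtract that fraction and your crystallinity, 0.04, from one to obtain the rigid fraction. If the particles have lost mobile material and gained rigid material beyond measurement uncertainty, homogenizing changed more than size.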